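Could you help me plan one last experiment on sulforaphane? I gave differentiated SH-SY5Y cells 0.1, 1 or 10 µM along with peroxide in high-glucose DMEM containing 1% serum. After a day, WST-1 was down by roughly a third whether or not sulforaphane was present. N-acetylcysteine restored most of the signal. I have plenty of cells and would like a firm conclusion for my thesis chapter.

Spend that experiment on the treatment medium. DMEM with 1% serum can mask protection that becomes visible in Neurobasal with no pretreatment. Because N-acetylcysteine is effective in both, your control leaves that possibility open, and more DMEM replicates would too.

1. Differentiate a new batch for six days in 10 µM retinoic acid.
2. On the day before exposure, transfer half to phenol red-free Neurobasal-A with 0.4% antioxidant-free B27 and antibiotics, omitting serum. Give the other half your usual DMEM.
3. Run a peroxide curve in each. Expect a given dose to cost roughly twice as much viability in Neurobasal. Include doses that injure equally, since heavier damage leaves more room for rescue.
4. Test sulforaphane alone in both media. A tolerated dose in one may be toxic in the other, and you would need to check again for undifferentiated cells.
5. Add it with peroxide for 24 hours, using twofold or finer steps across the tolerated range. Your tenfold steps could skip a narrow window. Include 1 mM N-acetylcysteine and 5 µM carnosic acid, whose protection is sensitive to medium.
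6. Measure WST-1 and LDH, with cell-free interference controls. For each medium, calculate percent protection as 100 × (compound with peroxide − peroxide alone) / (vehicle − peroxide alone). Give confidence intervals and test the compound-by-medium interaction, since one significant result beside one nonsignificant result does not demonstrate a difference.

Should carnosic acid fail in Neurobasal, check the stock and injury level before interpreting sulforaphane. For now, your chapter can say "no protection detected in this medium at this injury level."

This advice has a slim evidence base and no established mechanism, so sulforaphane may fail in both arms. Nor is Neurobasal known to predict animal results better. Confine your conclusion to these cells, these media and peroxide.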